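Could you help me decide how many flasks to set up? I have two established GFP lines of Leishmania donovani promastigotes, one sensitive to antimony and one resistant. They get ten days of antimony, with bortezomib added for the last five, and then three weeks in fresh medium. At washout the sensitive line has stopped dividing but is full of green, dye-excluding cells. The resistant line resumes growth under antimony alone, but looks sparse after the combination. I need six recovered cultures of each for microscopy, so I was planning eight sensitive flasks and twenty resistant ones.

Dye exclusion and GFP show that a cell has an intact membrane and has retained protein, and an arrested cell can keep both without ever dividing again. Meanwhile, a few competent cells that you can barely detect can refill a flask. Your lines may therefore recover in the opposite order to their staining, and your spare flasks may be going to the wrong line.

1. Pilot regrowth for each line at your exact dose and schedule, with antimony-only controls. Giving the drugs together can change recovery without changing staining much.
2. Record absolute viable counts at washout, because ratios to each line's own control hide differences in baseline survival.
3. Inspect washed, independent cultures weekly for motile, multiplying cells. Estimate p as the number regrown by day 21 divided by the number started, with an exact binomial interval.
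4. Choose the smallest n for which P[Binomial(n, p) ≥ 6] reaches the confidence you want. Starting 6/p flasks succeeds only a little more than half the time.
5. If you cannot pilot, provisionally assume p = 0.20 to 0.25 for the arrested sensitive line and about 0.9 for the resistant one. At 0.25 you need 35 flasks for 90% confidence, or 40 for 95%. At 0.9, eight suffice. Repeat the calculation with lower values to see your risk.
6. Confirm that the controls regrow and that positive cultures survive passage. Keep the negatives for several more weeks, since recovery can be late, and report them as "no regrowth by day 21" rather than sterile.

Those provisional rates rest on thin evidence, so replace them with your own as soon as you can. They cannot be attributed to resistance alone, and they do not carry over to other drugs or to intracellular amastigotes.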